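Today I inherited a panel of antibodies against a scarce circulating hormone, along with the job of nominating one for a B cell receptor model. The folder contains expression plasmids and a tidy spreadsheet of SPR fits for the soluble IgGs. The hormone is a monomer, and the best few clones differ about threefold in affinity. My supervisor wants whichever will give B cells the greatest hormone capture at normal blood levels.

Ordinarily I'd sort by KD, but that ranks soluble proteins, and their order can flip on B cells despite equal receptor density and a monomeric ligand. I don't know how often, so I'll check ours.

I need each candidate expressed in membrane form on B cells, compared within one narrow surface immunoglobulin gate. I'll run hormone from blood levels to saturation, time every wash alike, and calculate background-corrected signal over its maximum. I'll also follow labeled hormone leaving under excess unlabeled competitor. Occupancy at blood levels, supported by half-life, will overrule the spreadsheet.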